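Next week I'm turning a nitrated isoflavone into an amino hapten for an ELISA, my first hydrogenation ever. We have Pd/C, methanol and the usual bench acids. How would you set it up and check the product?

Use a hydrogen balloon at room temperature and skip the acid, which encourages over-reduction. With someone experienced present, put 10 mg of 10% Pd/C under nitrogen, dampen it with water (dry catalyst ignites methanol), and add 100 mg of compound in 15 mL of methanol, with THF if needed for solubility. Purge with hydrogen and stir hard.

Check TLC every 20 minutes and stop promptly, because the ring double bond can also reduce. Purge with nitrogen, filter through Celite, keeping the cake wet, and concentrate. Store it cold and dark.

Look for a mass loss of 30 and the retained H-2 singlet near 8.3 ppm in DMSO-d6. Aim for 95% purity before conjugation, since impurities can raise their own antibodies. If the ring reduces, switch to iron and ammonium chloride in hot aqueous ethanol.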